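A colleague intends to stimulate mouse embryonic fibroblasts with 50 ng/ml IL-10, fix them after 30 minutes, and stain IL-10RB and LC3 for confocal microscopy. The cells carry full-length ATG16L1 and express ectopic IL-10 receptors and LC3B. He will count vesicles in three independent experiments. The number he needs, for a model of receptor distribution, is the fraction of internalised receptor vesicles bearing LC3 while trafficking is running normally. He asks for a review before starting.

The plan is right for the question. These cells show very little IL-10RB/LC3 overlap after IL-10 alone, which is a problem when the aim is to compare ATG16L1 genotypes. For that job, one pretreats with bafilomycin A1 to obtain enough signal. His model, however, needs the amount present during normal trafficking. Bafilomycin would change the very quantity he is measuring, whether it lengthens real encounters or traps the proteins together. A small value is a valid answer here.

He should carry out the work in this order.

1. Stimulate for 30 minutes as proposed, with no inhibitor, and keep an unstimulated coverslip as a reference.

2. Fix promptly. Five minutes in 100% methanol at −20°C, followed by antibody staining, is one way to detect the ectopic LC3B.

3. Choose fields without looking at the overlap, and collect both channels at constant settings. Singly stained coverslips will show whether either dye bleeds into the other channel.

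4. Identify receptor vesicles using thresholds set in advance. For each cell, record how many there are and what fraction are LC3-positive.

5. Shift the LC3 image relative to the receptor image, staying within the cytoplasm, and repeat the scoring. This matters particularly when true overlap is scarce, because chance may account for much of what is counted.

6. Summarise the observed and shifted fractions for each of the three experiments, with the vesicle totals beside them.

He should run the experiment as designed. If the observed fraction exceeds the shifted one, he should enter it in the model with the chance estimate and its uncertainty. If the two are indistinguishable, he should enter overlap at 30 minutes as undetectable above chance.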